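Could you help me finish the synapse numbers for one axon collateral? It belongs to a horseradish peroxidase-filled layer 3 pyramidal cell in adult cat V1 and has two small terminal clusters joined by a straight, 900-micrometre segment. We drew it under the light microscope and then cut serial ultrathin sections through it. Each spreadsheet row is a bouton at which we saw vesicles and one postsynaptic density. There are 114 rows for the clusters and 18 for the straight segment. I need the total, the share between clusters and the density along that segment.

Count one synapse for each row, in the clusters and on the straight segment alike.

A reduction is needed when the entries are swellings identified only by light microscopy. On the segments linking clusters in these cells, nearly half of such swellings contain mitochondria without vesicles and make no synapse, so that count would be multiplied by about 0.55. Your boutons entered the spreadsheet with vesicles and a postsynaptic density already seen. The nonsynaptic swellings are therefore excluded, and scaling down would discard real synapses.

1. Match the rows to the drawing. Confirm that each bouton appears once, even if it spans many sections, and that it is assigned to the right part of the collateral.

2. Add the counts. Each bouton has one postsynaptic density, so the total is 114 + 18 = 132 synapses.

3. Divide the straight segment's count by the total. The share between clusters is 18 / 132, or about 14%, leaving about 86% within clusters.

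4. Divide that same count by the segment's length. The density is 18 / 0.9 mm, or 20 synapses per millimetre. Say where you placed the segment's ends and whether its length was adjusted for tissue shrinkage.

5. Note any lost sections or profiles that you could not score. List these separately from the confirmed boutons, so that readers can judge how complete the count is.

6. Report the figures as direct counts of ultrastructurally identified synapses, and give your identification criteria. They describe this collateral, and you would need more cells to say how typical it is.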